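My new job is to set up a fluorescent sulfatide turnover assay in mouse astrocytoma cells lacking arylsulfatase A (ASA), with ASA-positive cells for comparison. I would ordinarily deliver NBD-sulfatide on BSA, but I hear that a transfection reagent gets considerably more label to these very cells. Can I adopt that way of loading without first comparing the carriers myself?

Yes, provided the reagent is FuGENE HD. In ASA-deficient mouse astrocytoma cells it gives three to four times the cell-associated label that BSA gives. I cannot just borrow Lipofectamine 2000, TurboFect or ExGen 500, which all deliver less. Part of the added fluorescence may be sitting on the outside of the cells, so I will judge turnover by products rather than brightness.

I need subconfluent 35 mm dishes of both lines. For each, I will dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix in 1.5 µL FuGENE HD, and add it to the medium. Loading takes 6 hours at 37 °C. Then I wash and chase for 18 hours in fresh medium.

I must not pour that medium away. For human fibroblasts it carries a much stronger product signal than the cells do. My lines could split their products differently, which calls for cell extracts too at first.

To process the medium, I condition a 2 mL C18 column with 1 mL methanol and 2 × 1 mL water. I apply the sample, wash with 4 × 1 mL of 4 mM hydrochloric acid, and elute with 6 mL chloroform/methanol (1:1). After drying, I redissolve it in 200 µL of the same solvent.

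The thin-layer plate runs in chloroform/methanol/acetic acid (190:9:1), with NBD-labeled sulfatide, galactosylceramide and fatty acid standards. I scan with excitation at 473 nm and emission at 537 nm. Galactosylceramide is the band to compare between lines. Fatty acid by itself is insufficient evidence, as mouse macrophages and microglia release it even without ASA.

Replacing a working BSA assay in another cell type would call for comparing ASA-dependent products and viability, and keeping BSA if FuGENE HD were toxic or added no product signal. For these astrocytoma cells, I will start directly with FuGENE HD.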